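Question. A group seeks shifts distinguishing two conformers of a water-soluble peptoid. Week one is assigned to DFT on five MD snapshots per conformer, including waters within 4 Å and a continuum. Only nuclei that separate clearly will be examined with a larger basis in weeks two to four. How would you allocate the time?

Model answer. An irreversible selection rests on a few instantaneous views of a fluctuating medium. Such views contain variation that measurement averages out, and a filter comparing signal with spread then rejects real signals. Here, differing water shells could eliminate useful nuclei in week one, and later refinement would never recover them.

In disordered peptides sampled this sparsely, explicit waters can conceal most differences, while basis choice matters little. Laboratories' findings are mixed, so a peptoid needs its own check.

I would spend the first two weeks running identical snapshots with and without waters, comparing gaps and spreads for every nucleus. If waters mainly inflate the spread, I would use continuum alone despite its offsets, and only then select nuclei separated by more than 3.29 pooled standard deviations.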